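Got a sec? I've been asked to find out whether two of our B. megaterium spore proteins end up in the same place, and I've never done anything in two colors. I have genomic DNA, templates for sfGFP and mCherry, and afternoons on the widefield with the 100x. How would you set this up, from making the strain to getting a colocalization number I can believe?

I'd integrate both fusions into one strain's chromosome under their native promoters, image them sequentially and calculate a Pearson coefficient per spore, judged against controls. Single copies are dimmer but usually label most spores. A replicating plasmid can leave many dark even when nearly all keep the resistance marker, and two plasmids give a mix of two-color, one-color and dark spores.

Amplify each gene with its promoter and ribosome binding site (about 300 bp upstream, unless it lies within an operon), drop the stop codon and add a short flexible linker and the fluorophore. Give sfGFP to the scarcer protein, though spores autofluoresce more in green. In E. coli, assemble both in tandem, with a terminator between them, in an integration vector targeting a neutral locus such as the amylase gene. Sequence it, introduce it by PEG-mediated protoplast transformation and confirm single-copy integration by PCR. Make both single-color strains too, plus a positive control with the same protein in both colors.

Sporulate at 30 °C in supplemented nutrient broth, sampling during sporulation and after release, because coat proteins move as they assemble. Check that the spores look normal and blot for intact fusions. Mount washed spores on 1.5% agarose pads under a No. 1.5 coverslip.

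Focus in phase contrast, then capture red followed by green at the spore's equator, starting at 200 to 500 ms and avoiding saturation. Keep settings identical across strains. Use untagged spores to measure autofluorescence, the single-color strains for bleed-through and 100 nm multicolor beads to correct channel offset.

In Fiji, subtract background and outline individual spores from the phase image. Report the fractions with both colors, one or neither, then run Coloc 2 on each doubly labeled spore, since an empty channel makes the coefficient meaningless. Measure about 100 spores from each of three independent preparations, treating the preparations as your replicates. Compare the result with your positive control and, ideally, a pair known to localize differently.

The catch is that widefield resolves about 250 nm, so proteins in different coat layers can give nearly identical rings and a high coefficient. If both form rings, compare their radii by fitting averaged profiles or using ellipsoid localization microscopy, which can detect offsets of tens of nanometers. Swap the tags to confirm any difference. Spend your first afternoon on untagged spores, so you know what signal you need to beat.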